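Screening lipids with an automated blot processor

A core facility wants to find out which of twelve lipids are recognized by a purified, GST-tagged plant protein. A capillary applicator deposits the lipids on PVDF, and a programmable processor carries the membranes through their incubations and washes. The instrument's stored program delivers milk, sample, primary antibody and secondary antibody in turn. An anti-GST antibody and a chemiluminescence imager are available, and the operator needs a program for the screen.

Delete the opening milk step, and make the first liquid that touches the dried membrane fresh blocking buffer that already contains the test protein. In a protein lipid overlay, whether automated or manual, blocking first can weaken or erase real binding. The likely, though unproven, reason is that bulky blocking proteins cover the small lipid head groups. A test protein that arrives with the blocker can compete for the lipid, while the large excess of blocker still coats the membrane.

1. Spot 0.5–1 µL of each lipid in 65:35:8 chloroform:methanol:water, using tenfold dilutions from 10 to 0.01 mg/mL. Include a solvent spot and nonbinding lipids. Dry for 30–60 minutes.
2. Prepare fresh 5% skimmed milk or 3% BSA in PBS with 0.1% Tween 20 (PBST). Stale buffer can make the assay fail. Mix in the protein at 1–5 µg/mL.
3. Deliver this mixture directly to the dry membrane. Rock for 1.5 hours at room temperature or overnight at 4°C.
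4. Wash four times for 10 minutes each in PBST.
5. Apply primary and then HRP-conjugated secondary antibody, each in blocking buffer for one hour at room temperature. Repeat the washes after each.
6. Image by chemiluminescence without saturating the spots.

Run an unrelated GST-tagged protein and a known binding pair alongside. If spots are weak, raise the lipid concentration, since larger volumes mainly widen the spots and extra protein risks background. Confirm new interactions by liposome sedimentation or microscale thermophoresis, because either order can give false positives.

The evidence for this order is limited and largely qualitative, and it does not cover nitrocellulose, Tris buffers or commercial strips. To check your system, run replicate membranes both ways with equal protein incubation times and image them in one exposure. Keep the original program for western blots.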